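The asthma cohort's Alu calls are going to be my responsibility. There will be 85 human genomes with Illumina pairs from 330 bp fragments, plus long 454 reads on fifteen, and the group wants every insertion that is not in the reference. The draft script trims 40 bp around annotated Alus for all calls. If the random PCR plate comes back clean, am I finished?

No, because one plate can easily miss a small false class. Human candidates near 7SL RNA are often false, though that rests on PCR of gene-interrupting calls with no matched comparison. My script overlooks them, since RepeatMasker calls 7SL srpRNA. Pairs flanking reference Alus also mimic insertions, judging by alignments rather than error counts. I will raise the Alu pad to 330 bp for pairs, remove it for long split reads, exclude everything within 200 bp of 7SL, and give gene-interrupting candidates their own PCR plate.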